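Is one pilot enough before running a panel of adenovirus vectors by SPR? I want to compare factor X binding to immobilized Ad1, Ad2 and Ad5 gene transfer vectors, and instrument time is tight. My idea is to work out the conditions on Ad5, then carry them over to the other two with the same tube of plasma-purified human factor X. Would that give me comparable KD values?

Piloting on one type is common practice, but good Ad5 curves cannot vouch for your tube on Ad1 or Ad2. Plasma-purified factor X can disrupt SPR on certain adenovirus types. This has been noted only in passing, so there is no dependable list of which ones.

Spend your pilot time on all three. Incubate some factor X with GGACK at a final 125 µM for half an hour on ice, alongside a mock incubation. GGACK blocks factor Xa, a possible culprit, although another protease or damaged factor X could be responsible. Dialyze the two aliquots separately in the cold, recheck their concentrations at 280 nm, and make repeat injections on fresh surfaces of each vector. Keep the mock aliquot in the design, because the treatment is not proven to help or to leave binding intact.

If the traces are reproducible and overlap, your tube passes on those types. If they are reproducible but differ, that KD stays undecided. If both are erratic, troubleshoot leftover protease, aggregation and the surface. If only the GGACK aliquot runs cleanly, run the entire panel with treated material.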